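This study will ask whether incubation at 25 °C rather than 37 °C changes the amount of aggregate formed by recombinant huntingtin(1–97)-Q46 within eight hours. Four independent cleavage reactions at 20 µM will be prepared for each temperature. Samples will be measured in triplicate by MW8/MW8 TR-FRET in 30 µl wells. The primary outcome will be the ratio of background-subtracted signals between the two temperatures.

Samples will be read at several hundred nanomolar to 1 µM monomer equivalents. A conventional 10 nM dilution would leave both groups blank whatever their aggregate content, because the assay's limit is roughly 40 nM.

The provisional concentration is 500 nM, obtained by diluting reactions twentyfold and combining 15 µl with 15 µl of antibody mix. Each well will receive 5 ng MW8-terbium and 50 ng MW8-d2, preserving the concentrations of the 6 µl recipe, and will be read after one hour at room temperature.

Before the comparison, fully aggregated protein will be titrated twofold from 2 µM to below 10 nM, in replicate, alongside buffer, uncleaved fusion protein and cleaved Q16. The detection threshold will be the buffer mean plus three standard deviations. The final working concentration will lie high in the proportional range and below any signal peak.

Triplicates will be averaged within each reaction. If both groups lie several times above the concentration limit, their ratio will be reported. Otherwise, both will be remeasured at low nanomolar concentration by washed electrochemiluminescence (MSD), and the ratio taken from those data.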